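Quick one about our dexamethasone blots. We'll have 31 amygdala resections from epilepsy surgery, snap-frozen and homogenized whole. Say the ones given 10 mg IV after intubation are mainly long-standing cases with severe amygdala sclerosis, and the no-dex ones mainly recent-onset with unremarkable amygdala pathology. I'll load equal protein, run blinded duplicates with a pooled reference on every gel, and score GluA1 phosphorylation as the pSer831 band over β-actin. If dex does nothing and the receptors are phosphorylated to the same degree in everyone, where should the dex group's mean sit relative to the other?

Your two bands start in different cells. GluA1 comes mainly from neurons, whereas β-actin comes from everything, including the reactive glia that replace neurons in sclerosis. Whole homogenization pools them, so equal protein from a sclerotic amygdala carries less GluA1 but still plenty of actin. Your ratio therefore reflects the fraction phosphorylated multiplied by the amount of GluA1 per actin. As a rough illustration, 40% less GluA1 with unchanged actin gives a 40% lower score at identical phosphorylation, and severe sclerosis could plausibly do that. The duplicates and pooled reference will preserve this difference.

Phosphate can also be lost to phosphatases between interruption of the blood supply and freezing, or during lysis. That would separate the groups only if handling differed systematically, and nothing you describe suggests it does.

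Expect the dex group's mean to sit lower, mimicking drug-induced dephosphorylation. Score pSer831 over total GluA1 from the same homogenates, which should come out about equal under your assumption, and report GluA1 over actin, NeuN and GFAP to show the composition difference. Because dex tracks both sclerosis and disease duration, attributing any remaining difference to the drug would require treated and untreated cases with comparable pathology.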